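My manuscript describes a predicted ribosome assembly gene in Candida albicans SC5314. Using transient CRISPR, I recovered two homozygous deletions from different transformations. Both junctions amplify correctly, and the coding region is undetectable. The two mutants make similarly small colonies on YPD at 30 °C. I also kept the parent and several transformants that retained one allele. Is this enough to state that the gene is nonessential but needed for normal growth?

Neither statement is secure yet. SC5314 is heterozygous, and separate nulls can each acquire chromosome-scale loss of heterozygosity (LOH), possibly because other cells die from the deletion. How often this happens is unknown, so check yours.

1. Above all, sequence both mutants alongside the saved parent, the one-allele transformants and unrelated transient CRISPR edits. Record your recovery rate, although easy recovery excludes nothing.
2. Display alternate reads / total reads at all parental heterozygous sites. Look for runs shifting from 0.5 toward 0 or 1, including short ones flanking the target.
3. Compute 2 × window depth / median nuclear depth over 500-base windows. Within LOH, two means copy-neutral and one means loss.
4. Compare endpoints and haplotypes. Similar LOH rates in controls indicate a procedural cause, while a shared tract exclusive to nulls suggests selection.

Otherwise unchanged genomes justify "dispensable on YPD at 30 °C." Large LOH in both leaves essentiality undecided and colony size confounded. In that event, shut off a covering copy in a confirmed heterozygous strain, sequence survivors, and compare each mutant's growth with its own add-back.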